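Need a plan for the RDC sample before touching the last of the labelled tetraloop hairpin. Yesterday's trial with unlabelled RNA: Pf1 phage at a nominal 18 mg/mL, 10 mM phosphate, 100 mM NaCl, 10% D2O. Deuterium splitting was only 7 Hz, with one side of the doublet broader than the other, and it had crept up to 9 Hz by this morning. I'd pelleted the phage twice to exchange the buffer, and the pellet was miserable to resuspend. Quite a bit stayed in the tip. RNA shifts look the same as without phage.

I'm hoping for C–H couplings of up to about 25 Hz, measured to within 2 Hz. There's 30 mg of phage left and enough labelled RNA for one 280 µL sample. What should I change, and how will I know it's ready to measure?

Change how you handle the phage, and keep the labelled RNA back until the trial is uniform. Pf1 gives roughly 1 Hz of deuterium splitting per mg/mL, so you probably have only about half the intended concentration. The unequal doublet and drift suggest incomplete mixing, though poor shims can contribute. The unchanged RNA shifts are reassuring, and I'd keep the buffer.

1. Remix the trial, spin out bubbles gently and reshim. If the RNA concentration allows, measure a few natural-abundance C–H splittings against an isotropic sample. RDCs scale roughly with phage concentration, so 15 Hz couplings at a 9 Hz splitting would mean aiming for a 15 Hz splitting. Without that calibration, start near 15 mg/mL.
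2. Record the labelled RNA's isotropic couplings first, using the IPAP or TROSY experiment and temperature you'll use afterwards.
3. Dialyse about 15 mg of phage into your buffer, keeping it near 50 mg/mL if supplied that way. If you must pellet it, let it soften under buffer overnight in the cold.
4. Measure a diluted aliquot at 270 nm, where 1 mg/mL gives an absorbance of 2.25 over 1 cm. Do this before adding RNA.
5. For 15 mg/mL, combine 84 µL of 50 mg/mL stock with 196 µL of RNA, keeping 10% D2O. Use a positive-displacement pipette or cut tip, and weigh the transfer. Mix slowly and thoroughly without vortexing, then spin it gently into the tube.
6. Leave it in the magnet for a few hours. It's ready when both deuterium lines have equal height and width and the splitting holds within about 0.3 Hz over several hours.

Run a short coupling experiment first. Add phage if the RDCs are too small, or buffer if they're too large or the lines too broad. For 2 Hz RDC precision, each splitting needs to be good to about 1.4 Hz, which duplicate spectra will test. Recheck the deuterium splitting afterwards.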